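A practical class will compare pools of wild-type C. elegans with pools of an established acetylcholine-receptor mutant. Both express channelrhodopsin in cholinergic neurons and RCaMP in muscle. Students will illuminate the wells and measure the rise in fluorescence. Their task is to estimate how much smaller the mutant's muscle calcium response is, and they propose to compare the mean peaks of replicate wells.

**1. When does comparing peaks give a misleading answer in this assay?**

It misleads when a normal peak is taken as proof of normal transmitter release. Under sustained stimulation, the loading mutant unc-17(e113) and the priming mutant unc-13(e1091) reach wild-type height, and their defects appear as an earlier decline in peak-normalised traces.

**2. Does that problem affect the class exercise?**

No. The strain has an acetylcholine-receptor defect, which weakens the calcium response to cholinergic stimulation. The students want the size of that weakening, and amplitude measures it directly. They are drawing no conclusion about vesicle loading or priming. Dividing each trace by its own peak would remove the very difference they have been asked to estimate.

**3. How should they calculate their result?**

They should treat both strains identically, subtract the baseline and blue-light offset, and express each well's peak relative to its resting fluorescence. The percentage reduction is 100 × (1 − mean mutant peak/mean wild-type peak). They should report that figure with the variation among replicates, using peaks as proposed.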